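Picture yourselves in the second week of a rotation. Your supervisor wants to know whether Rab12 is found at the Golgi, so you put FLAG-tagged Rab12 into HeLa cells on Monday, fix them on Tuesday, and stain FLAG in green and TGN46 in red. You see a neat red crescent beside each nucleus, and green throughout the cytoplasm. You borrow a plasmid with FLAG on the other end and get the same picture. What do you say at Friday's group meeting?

You say that you can't tell yet. Think of a lamp in thick fog. You've made so much Rab12 that the free protein drowns out the protein on the Golgi, and switching ends leaves you just as much fog. Then you added fixative and glued it all in place. No later detergent will shift it. So remember this order: let the cytosol out first, and fix second.

Your tool is digitonin. It goes for cholesterol, so at a low dose it punctures the plasma membrane and does little to the membranes inside.

Here's how it goes at the bench. Your buffer is 110 millimolar potassium acetate, 20 millimolar HEPES at pH 7.2, and 2 millimolar magnesium acetate. Make some at five times that strength too, and get both cold. About a day after transfection, wash your live cells twice, gently, with the regular buffer. Now comes the step that matters: add digitonin in that buffer, 40 micrograms per milliliter, for five minutes on ice. Wash once, leave them five minutes in the strong buffer, and wash once more in the regular one.

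Now you may fix, with four percent paraformaldehyde for fifteen minutes. Rinse in PBS. Block for half an hour in PBS with 2.5 percent fetal bovine serum, 0.1 percent Triton X-100 and 0.2 molar glycine, and stain for FLAG and TGN46.

Will it work for you? The evidence is qualitative and labs disagree, so test it. Beside unextracted cells, yours should have less fog and the same red crescent. Untransfected cells should have no green. On a separate coverslip, plain GFP should drain from the cytoplasm. If it doesn't, go longer or stronger. If cells float off or the crescent deforms, go milder. If you lose all your Rab12, use regular buffer in place of the strong one, which isn't proven necessary anyway.

And on Friday, claim only what withstood extraction. You haven't measured how much is bound in a living cell, or shown that it's nowhere else.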